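Picture a band on a blot, as dark as its control. It is REDD1, a short-lived protein that ought to fade when translation slows. Yet days of depleting a tRNA-charging enzyme can cut protein synthesis severely and leave that band unchanged. We don't know why.

Now picture immune cells in a mouse tumour, under a drug that stops them clipping the receptor CD16a off their surface. You expect more receptor and can find less, probably because its manufacture and internalisation have changed too. These cases share a logical trap, which is asking a level to report one particular rate.

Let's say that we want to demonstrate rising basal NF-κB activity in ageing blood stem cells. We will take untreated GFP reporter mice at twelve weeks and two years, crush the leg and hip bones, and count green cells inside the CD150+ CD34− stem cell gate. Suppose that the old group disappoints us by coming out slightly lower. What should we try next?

Our count is a level as well, with cells both joining and leaving it, so adding mice would only sharpen an ambiguous number. Switching on GFP is our synthesis, and differentiating out of the gate is our internalisation. Speed up the second, and we might abandon a true idea.

And the percentage really can go down with age while signaling goes up. Strongly activated old cells may leave, and weakly activated ones may never glow, though neither has been shown directly.

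So go to the cells' own pathway. Measure phospho-p65 in fresh stem and progenitor cells, and Il6 mRNA, IL-6R and TLR4 in stem cells. Test the reporter with eight hours of LPS plus Pam3CSK4. Then plate 500 green or non-green stem cells from each age, and replate 5,000 cells on day twelve. Favour loss of activated cells only if endogenous activity is higher, induction is preserved, and the green cells' replating deficit widens with age.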